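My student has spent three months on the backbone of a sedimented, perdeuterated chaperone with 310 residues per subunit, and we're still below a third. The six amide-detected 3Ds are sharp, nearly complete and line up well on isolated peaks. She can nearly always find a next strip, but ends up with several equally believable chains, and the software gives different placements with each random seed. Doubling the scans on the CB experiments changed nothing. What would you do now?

I'd pause the strip walking and record one more pair of experiments to make the links less ambiguous. Several believable chains, seed-dependent placements and no gain from extra scans all point to degenerate carbon shifts. At 310 residues, too many spin systems share similar CA, CB and CO values even with sharp lines, so your student has probably extracted what these spectra can give.

One good choice is the 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH pair on the existing rotor. They give each amide the nitrogen shifts of its two neighbors, which usually eliminates most rival chains. They are less sensitive, but a sharp, deuterated sample suits them. Check the first planes, then budget roughly a week for the pair. Match the original sample temperature and spinning rate, and interleave short hNH spectra to track drift.

The other, if sensitivity allows, is the 4D (H)COCANH and (H)(CO)CACONH pair, which bases each link on CO and CA shifts known to belong together. Before booking, have her inspect twenty branch points. If the amides are resolved but several neighbors match, choose the nitrogen pair. If several residues share an H/N position, so she can't tell which carbons belong together, go to 4D. An HNcocaNH, which gives both shifts of the neighboring amide, is a further option. With non-uniform sampling, allow several days to a week each.

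Meanwhile, keep only assignments that survive different seeds and manual inspection, because one wrongly fixed stretch displaces others. Tighten tolerances to the scatter on isolated peaks, and check that deuterium isotope corrections are applied exactly once. Then run old and new peak lists together at least 20 times, accepting stretches with about 80% agreement that also hold up in the spectra. The first added pair may bring most of the gain, so rerun with subsets of the lists and return to manual extension once coverage levels off.

For whatever remains, make one or two samples with selective labeling or unlabeling of residue types that scramble little, such as lysine or arginine. If a domain folds on its own, its solution assignments are another good source of anchors. If there is a structure, predicted shifts can help place fragments, though they are too rough to settle individual links.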